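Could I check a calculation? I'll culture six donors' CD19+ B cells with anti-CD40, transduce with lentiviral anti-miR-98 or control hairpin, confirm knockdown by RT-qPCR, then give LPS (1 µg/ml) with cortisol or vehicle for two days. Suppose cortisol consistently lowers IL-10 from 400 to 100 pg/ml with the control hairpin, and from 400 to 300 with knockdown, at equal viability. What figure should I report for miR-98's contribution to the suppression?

I get a cortisol-induced fall of 300 pg/ml with the control hairpin and 100 with knockdown, so knockdown removes 200 of the original 300.

If that attribution proved wrong, where would I look? Lentiviral hairpins might alter IL-10 non-specifically, but both arms receive one, viability matches, and both vehicle values are 400. An artefact would have to triple IL-10 only under cortisol, which makes a general vector effect unlikely.

What the control hairpin and RT-qPCR can't show me is whether the inhibitor also captures miR-98's close let-7 relatives, which can target IL-10. Broad inhibition of that abundant family should tend to raise IL-10 without cortisol too, so the unchanged baseline argues against it dominating, though some contribution remains possible. Incomplete knockdown could work the other way, leaving some miR-98 action in the residual suppression.

I would report that miR-98 knockdown reversed about two-thirds (67%) of cortisol's suppression of IL-10, reducing it from 75% to 25%. I would calculate this for each donor, give the knockdown achieved, and describe it as the fraction reversed on the concentration scale, since it needn't be miR-98's exact mechanistic share.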